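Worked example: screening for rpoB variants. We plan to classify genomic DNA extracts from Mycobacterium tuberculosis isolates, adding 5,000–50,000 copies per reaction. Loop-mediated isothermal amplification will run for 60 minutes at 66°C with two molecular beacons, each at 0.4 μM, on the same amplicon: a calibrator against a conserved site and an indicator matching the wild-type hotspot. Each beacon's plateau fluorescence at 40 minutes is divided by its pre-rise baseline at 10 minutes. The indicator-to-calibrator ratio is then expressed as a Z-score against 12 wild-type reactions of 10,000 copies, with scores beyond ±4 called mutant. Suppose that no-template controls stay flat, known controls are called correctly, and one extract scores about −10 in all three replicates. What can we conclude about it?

Let's ask what beacon genotyping relies on. It was developed largely with PCR products, and it needs an accessible target, discrimination against mismatches, and a fair reference for the amount of product. Here we have GC-rich DNA amplified into looped concatemers and read at 66°C. Folding could obstruct a beacon, but the wild-type reactions share that structure, and the correctly called controls show that binding and discrimination work under these conditions.

Could template amount fool us? Our extracts range from half to five times the reference input. In this kind of amplification, that mainly shifts the rise by a few minutes, while the final yield is set by reagent supply. Both beacons also read the same amplicon, so their targets accumulate together and much of the remaining variation cancels. To produce a score of −10, input would have to move the ratio by ten reference standard deviations. That would be plausible if one beacon were still rising at 40 minutes, or had already risen at 10, but we are using plateaus and pre-rise baselines. A glance at this extract's curves will confirm that, and input is an unlikely explanation.

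Next we check the direction. A negative score means that the indicator is weak relative to the calibrator, as expected when the amplicon is present but the hotspot is mismatched. General inhibition would delay both signals, and a mismatch at the calibrator site would push the ratio upwards.

We can therefore call this extract mutant: it very likely carries an rpoB sequence change within the indicator's binding site. That makes rifampicin resistance likely if the probe covers the usual resistance hotspot, but the score does not identify the change, and some variants are silent. Sequencing would name it, and susceptibility testing would establish the phenotype.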